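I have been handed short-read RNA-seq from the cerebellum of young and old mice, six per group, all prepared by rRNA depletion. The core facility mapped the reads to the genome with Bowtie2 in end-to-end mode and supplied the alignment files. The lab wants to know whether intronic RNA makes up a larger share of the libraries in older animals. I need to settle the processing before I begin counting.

Bowtie2 is the detail that matters here, because it does not make spliced alignments. Depleted brain libraries are full of intronic repeats, and with STAR or HISAT2 I would worry about mismatched reads being split between neighboring copies. That creates false introns, which I would screen by flank similarity and genomic copy number before assembling transcripts or counting junctions.

These files contain no inferred introns. Each read was placed in one stretch, allowing small indels, or left unmapped. A junction screen would have nothing to examine, so I will go ahead with ordinary counting.

I will define intronic regions by subtracting all annotated exons from gene bodies, then count confidently mapped reads that lie wholly within introns or wholly within exons. For each mouse, I will divide the intronic count by the sum of the two. Many reads crossing real exon junctions will have gone unmapped, so this is a relative index. After checking that read length, RNA quality and DNA contamination are comparable, I will compare ages with the mouse as the replicate.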